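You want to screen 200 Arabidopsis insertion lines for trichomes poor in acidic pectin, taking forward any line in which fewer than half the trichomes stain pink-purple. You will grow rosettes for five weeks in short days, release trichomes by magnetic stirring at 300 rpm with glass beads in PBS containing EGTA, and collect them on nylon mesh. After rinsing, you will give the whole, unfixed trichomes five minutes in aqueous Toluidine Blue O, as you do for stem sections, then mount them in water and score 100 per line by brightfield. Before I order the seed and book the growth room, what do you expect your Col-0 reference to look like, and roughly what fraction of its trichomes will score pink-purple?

Toluidine Blue O turns pink-purple when its molecules stack on closely spaced negative charges, such as those of de-esterified pectin. The colour therefore needs both the charges and a route by which the dye can reach them. In a stem section, the blade provides that route by cutting through the walls.

A whole trichome is covered by a waxy cuticle, which largely excludes aqueous dye over a few minutes. Nothing in your preparation is designed to remove it. EGTA loosens calcium-linked pectin and helps release the cell, but does not dissolve wax or cutin. The beads will chip some branches and scuff some surfaces, though stirring gentle enough to yield whole trichomes should leave most of the covering intact. The obvious opening is the detached base, and five minutes allows only limited penetration from there.

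Other things could weaken the colour, but they worry me less. EGTA may extract some pectin, particularly at the exposed base, yet is unlikely to empty a thick, covered wall. Phenolics could shift the shade towards blue-green, but only where dye gets in. Residual salt should be removed by your rinse, and a water mount preserves the purple shift well.

This means an unstained trichome could be rich in acidic pectin, while a strongly stained one could simply be broken or have a leaky cuticle. Your reference would probably fall below the halfway threshold, along with nearly all 200 lines, and the exceptions would tend to be permeability mutants.

I expect Col-0 trichomes to look mostly colourless and glassy, with purple confined to some bases and damaged tips. My forecast is that roughly 5 percent will score pink-purple over the stalk and branches, and probably no more than 15 percent. I am fairly confident it will be well under half, though less sure of the figure. Hold the order until you have stained one batch of Col-0, comparing whole trichomes with deliberately crushed ones. Purple at the fractures beside clear intact branches would confirm that access is the limitation.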